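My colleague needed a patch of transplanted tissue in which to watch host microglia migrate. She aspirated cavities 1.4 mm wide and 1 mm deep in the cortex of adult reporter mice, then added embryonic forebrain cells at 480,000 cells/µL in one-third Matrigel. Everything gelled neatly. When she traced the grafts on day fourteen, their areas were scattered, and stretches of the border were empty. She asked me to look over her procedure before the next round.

Most people would first move up to half Matrigel, reasoning that a firm gel needs at least 3-4 mg/mL protein and that more must be safer. Her mix had already set, however, and carriers containing a quarter to a third Matrigel are prone to exactly this irregular fill.

I recommended cutting it to one fifth. She should suspend the cells in a chilled 1:4 mix of Matrigel and medium, note the lot's protein content, and rinse the cavity until bleeding stops. Its volume is π × 0.7² × 1, or 1.54 µL, and absorption may call for another 0.5 µL. She should then allow 10-30 minutes before sealing, without treating liquid at ten minutes as failure. Roughly 2 mg/mL can suffice here, perhaps because the walls and crowded cells lend support.

I cautioned that the evidence is slim and varies between labs. She should run 1:3 and 1:5 alongside, scoring area and border contact at two weeks. Vessels need a separate comparison with the opposite hemisphere, because 1:5 may give less tissue with a better blood supply.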